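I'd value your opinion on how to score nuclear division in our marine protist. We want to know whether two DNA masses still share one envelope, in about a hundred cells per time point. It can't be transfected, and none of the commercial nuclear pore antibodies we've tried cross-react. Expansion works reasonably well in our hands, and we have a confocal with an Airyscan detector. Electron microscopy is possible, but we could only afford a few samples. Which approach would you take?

I would score expanded cells stained for membranes, total protein and DNA, and save electron microscopy for validation. This needs no antibodies, and a hundred cells per time point is realistic.

After expansion, stain with NHS ester at about 10 µg/mL in PBS for 90 minutes, plus Hoechst, then with BODIPY TR ceramide at about 2 µM overnight. That combination shows the nuclear envelope in Plasmodium, but needs a pilot in your species. Compare 4% formaldehyde with and without 0.1% glutaraldehyde, osmotically matched to seawater, and avoid detergent or methanol before embedding. Try cryofixation if membranes preserve poorly.

First confirm that interphase nuclei have a continuous rim. Then find cells by DNA alone and take Airyscan stacks with a water objective. Score them blind as shared, separate or unresolved, checking orthogonal views because a thin bridge is easily missed. A tubulin antibody is likely to cross-react and helps with staging, although a spindle does not prove a shared envelope.

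If the lipid stain fails, try DyLight 488 NHS ester at 10 µg/mL in PBS with 3% BSA for 2.5 hours. In Plasmodium blood stages, BSA in the dye solution brings out the nuclear envelope. It may not in your species, so compare with a piece stained in plain PBS. You can also try NHS esters of differing hydrophobicity, which highlight different compartments. For well separated nuclei, an ER dye in live cells may be enough and is faster.

Spend the electron microscopy on the time point richest in divisions, using serial sections or tomography, since a single section cannot establish separation.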